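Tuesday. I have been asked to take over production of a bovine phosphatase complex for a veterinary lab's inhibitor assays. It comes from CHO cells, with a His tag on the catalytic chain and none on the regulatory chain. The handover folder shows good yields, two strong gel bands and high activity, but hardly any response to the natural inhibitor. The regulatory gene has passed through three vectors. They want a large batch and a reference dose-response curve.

Three vectors makes me wonder what now sits ahead of the start codon. The map shows a scrap of old polylinker, and I see another methionine at residue 11. Starting there would lose ten residues, roughly 1.1 kDa, which these gels would hide. Nickel resin only selects for the catalytic chain, and high activity could mean a missing brake.

I can't convict the polylinker, since plenty are innocent and the evidence for shifted initiation is slim. Still, one primer is cheaper than a useless batch. Mine will have a clamp, the cloning site, a Kozak element and the native coding start, with residue two unchanged and no tag.

I also need to know what failure looks like, so I'll make a deliberate residue-11 start and sequence both plasmids from promoter to downstream junction. Old, new and deletion preps go in adjacent lanes of a high-resolution gel, with mass spectrometry for anything ambiguous. Then I'll compare their specific activities and inhibitor curves with the catalytic chain alone. Scale-up waits until the new chain runs as one band above the deletion.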